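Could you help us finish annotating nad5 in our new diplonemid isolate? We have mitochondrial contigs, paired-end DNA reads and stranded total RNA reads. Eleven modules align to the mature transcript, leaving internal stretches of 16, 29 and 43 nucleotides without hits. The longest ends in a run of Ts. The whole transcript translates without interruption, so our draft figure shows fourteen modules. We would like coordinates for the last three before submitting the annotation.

Your mature transcript is made from separately transcribed modules that are trimmed, sometimes edited, and joined. A-to-I and C-to-U edits often crowd near module ends, where they halt ordinary alignments. Your three stretches may therefore belong to the eleven modules you already have. An intact reading frame fits either interpretation. Evidence for such false mini-modules comes from only one species, so test each gap separately.

1. Extract the DNA immediately after the upstream hit and immediately before the downstream hit, in transcript orientation. Sixty bases per side will cover your gaps.

2. Extend both hits without indels. This is the decisive step. Convert G to A and T to C in both DNA and cDNA so that edits no longer count as mismatches. Either side may contribute, or both.

3. Return to the original letters. Differences must be genomic A to cDNA G or genomic C to cDNA T. At equal base frequencies, a recoded length L matches a given position by chance with probability 0.5^L, so distrust extensions of just a few bases.

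4. Consider any leftover junctional Ts as appended uridines, which can run to about 50 nucleotides.

5. Where an extension fits, enlarge the module without raising the count. Annotate substitutions and appended uridines separately, and flag boundary bases that could have either origin.

6. Remap the RNA with a reduced-alphabet aligner and check the DNA reads for genomic variants. Seek precursor reads linking each stretch to both the module body and its unprocessed flank. Editing should generally improve the protein's resemblance to other Nad5 proteins. To confirm inosines, use glyoxal treatment, RNase T1 cleavage and primer extension.

7. Where neither side fits, search every contig and the raw DNA reads with the same tolerance. Real short modules and unsampled chromosomes remain possible, so label the stretch unassigned until it is located.

Relatives can suggest breakpoints and cluster locations, but seldom individual editing sites.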